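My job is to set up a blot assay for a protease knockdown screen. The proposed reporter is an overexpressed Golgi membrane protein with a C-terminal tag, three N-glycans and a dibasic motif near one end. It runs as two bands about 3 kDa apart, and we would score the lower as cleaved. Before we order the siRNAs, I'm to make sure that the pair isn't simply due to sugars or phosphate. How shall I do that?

This is identification by elimination, and the two things to be eliminated can sit on the same molecule. Crossing them off separately is safe only if each test works regardless of the other modification. It might not: a large adduct could swamp a slight mobility difference, or block the approach to a smaller neighbour.

For this reporter, that means glycans could make a phosphatase digest look negative, however well a control protein responded. I would then approve the lower band as a cleavage product, and we might spend an entire protease screen measuring phosphorylation.

So I need to try phosphatase on the deglycosylated reporter. Bands that stay distinct with PNGase F and with phosphatase can still coalesce when given both. The mechanism is open and the precedent slim, but it concerns just this kind of protein.

I'll make one lysate with protease inhibitors, omitting phosphatase inhibitors, then denature it and add nonionic detergent. Half gets PNGase F and half gets buffer. Then I'll split each again, with or without phosphatase, keeping cofactors and incubations the same. If the deglycosylated pair merges, I'll check that the signal is conserved and that inactivated phosphatase leaves two bands, and then advise against this readout. Only if the pair survives complete double digestion will I move on to testing cleavage at the dibasic motif.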